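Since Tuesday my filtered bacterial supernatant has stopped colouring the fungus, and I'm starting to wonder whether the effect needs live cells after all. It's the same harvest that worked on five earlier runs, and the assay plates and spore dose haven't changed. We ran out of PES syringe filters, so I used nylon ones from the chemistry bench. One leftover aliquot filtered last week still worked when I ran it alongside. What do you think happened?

The nylon filters are the likeliest culprit. Nylon binds proteins and many small molecules far more than PES does, so it probably stripped out your active compound. Last week's filtered aliquot still works, which shows that the assay is fine and live cells aren't needed.

To confirm it, pass half of any remaining active filtrate through nylon and test it beside the untouched half and a medium blank. Include some of your harvest that has only been centrifuged hard. If that is inactive too, suspect decay in storage and make a fresh batch.

Order more PES, or borrow cellulose acetate or hydrophilic PVDF and check it the same way. Keep the used nylon filters, since a methanol rinse, dried down and redissolved, may recover the activity and give you a first purification step.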